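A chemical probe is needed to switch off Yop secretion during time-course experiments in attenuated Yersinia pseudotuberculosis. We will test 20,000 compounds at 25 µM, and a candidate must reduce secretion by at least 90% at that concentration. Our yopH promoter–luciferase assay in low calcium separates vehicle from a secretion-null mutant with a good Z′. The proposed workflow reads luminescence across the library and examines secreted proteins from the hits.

The reporter will serve as the primary screen, as proposed. Such screens can miss compounds that reduce secretion by 30–50%, because the feedback that lowers transcription seems to engage only at roughly 70% inhibition or above. Our acceptance criterion of 90% lies beyond that range. Qualifying compounds should therefore lower luminescence, and overlooking modest ones costs this project nothing.

Each plate will include vehicle and secretion-null wells. Light output divided by cell density (L) will be converted to a score of 1 − (L_compound − L_null)/(L_vehicle − L_null). Compounds scoring more than three vehicle standard deviations above zero will be retested, and those that impair growth or inhibit luciferase will be removed. Since the feedback threshold is only loosely established, a known strong inhibitor will be checked by both luminescence and gel beforehand.

Only confirmed hits will go to gels of native effectors and translocators, where the 90% requirement will be applied. Passing compounds will be read again at 37 °C in high calcium, beside an lcrF deletion, to flag effects on expression itself.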